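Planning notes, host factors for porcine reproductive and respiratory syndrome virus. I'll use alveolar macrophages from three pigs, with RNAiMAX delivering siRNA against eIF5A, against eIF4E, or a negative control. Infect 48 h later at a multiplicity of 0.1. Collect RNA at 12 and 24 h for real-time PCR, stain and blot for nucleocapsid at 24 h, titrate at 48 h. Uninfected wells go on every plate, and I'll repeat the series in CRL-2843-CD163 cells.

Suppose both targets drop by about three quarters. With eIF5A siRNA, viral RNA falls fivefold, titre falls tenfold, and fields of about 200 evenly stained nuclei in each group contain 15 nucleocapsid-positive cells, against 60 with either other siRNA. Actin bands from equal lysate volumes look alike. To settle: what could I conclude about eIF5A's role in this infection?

My first thought is that depleting a translation factor could kill or sicken macrophages, which would then make less virus. Dying cells could also detach during washing and fixation, leaving healthy-looking survivors. But cell loss would have to approach 80 to 90% to explain these yields alone. I have about 200 evenly stained nuclei per field in every group, and similar actin from equal lysate volumes, which would expose losses that equal protein loading would hide. Among the cells present, infection falls from 30% to 7.5%. Slower translation could escape those checks, but comparable depletion of eIF4E leaves the infected fraction unchanged, making general sickness an unlikely explanation.

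What else could the handling do? RNAiMAX, duplex RNA and adherence to plastic can alter macrophage activation and susceptibility. However, all three groups share those exposures, along with the medium, washes and fixative, so they should not create a fourfold difference. Macrophage autofluorescence and Fc receptor binding of the staining antibody would show up in my uninfected wells.

The unshared ingredient is the siRNA sequence, which could silence another gene or stimulate interferon. It would need to do so strongly enough to cut titre tenfold, and nothing here points to that over the measured knockdown. A second sequence or an siRNA-resistant rescue would secure the attribution, whereas repeating the same duplex in CRL-2843-CD163 cells mainly tests whether the effect extends to another cell system.

I would conclude that eIF5A supports efficient PRRSV infection in these macrophages: reducing it by three quarters gives fivefold less viral RNA, fourfold fewer positive cells and tenfold less infectious virus without evident cell loss. Because a multiplicity of 0.1 allows spread over these times, I could not yet identify the affected step or say that eIF5A acts directly on viral translation. Nor would I call eIF4E dispensable, since the remaining quarter may suffice.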